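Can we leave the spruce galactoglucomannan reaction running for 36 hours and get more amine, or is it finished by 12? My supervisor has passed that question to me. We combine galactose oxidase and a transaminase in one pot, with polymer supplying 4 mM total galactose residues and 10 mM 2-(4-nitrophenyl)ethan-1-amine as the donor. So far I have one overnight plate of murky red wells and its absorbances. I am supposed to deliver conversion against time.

A quick curve from murky wells could give me the wrong yield and stopping time, since suspended precipitate is only a rough guide to product. Mixing and resealing would leave the wells just as opaque.

I want that solid on the seal, where it makes a transparent red layer. I will cover quadruplicate 200 µL reactions with clear adhesive PCR film, read the baseline, and shake them face down at 37 °C and 600 rpm, keeping liquid on the adhesive. For each point, I will turn the plate face up, average nine spots per well at 440 nm, and turn it back. One film must last the entire run, because it stores the signal.

I also need 0.1–1.0 mM pyruvate standards, handled alike and given about 24 hours to finish. Subtracting their intercept from my blank-corrected absorbance and dividing by their slope gives product. Conversion is 100 × product / 4, based on total galactose. Above 1.0 mM, or 25%, I must reduce the volume and recalibrate.

Gel could trap color, so I will finish by reading the rinsed film and leftover liquid separately. Polymer yields from this assay have little independent backing, so I will confirm ours directly.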